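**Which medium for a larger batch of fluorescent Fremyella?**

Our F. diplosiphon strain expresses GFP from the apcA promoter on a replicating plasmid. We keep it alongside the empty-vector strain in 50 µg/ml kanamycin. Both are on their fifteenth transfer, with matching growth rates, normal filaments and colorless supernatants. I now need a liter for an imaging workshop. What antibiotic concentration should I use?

**Best answer:** Stay with 50 µg/ml and scale up normally.

The time to reconsider an empty-vector dose is when a replicating plasmid strongly expresses something harmful in excess, such as the shape regulator BolA. Stronger selection probably favors additional plasmid copies, and the resulting protein can kill the cells. Those strains may last only at around a tenth of the normal concentration, and they can look fine at first before lysing a few transfers later.

Your strain has reached its fifteenth transfer at the full dose, grows like the control and releases no pigment. GFP is evidently harmless at the level your cells make, and you are well past the stage when early growth could mislead you. Titrating downward would cost weeks and could weaken selection for the plasmid.

Inoculate fresh medium from a healthy starter at your usual ratio, and give the larger vessel adequate light and aeration. Check fluorescence against the empty-vector strain before the workshop, using identical microscope settings so that you can distinguish GFP from the cells' own fluorescence.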